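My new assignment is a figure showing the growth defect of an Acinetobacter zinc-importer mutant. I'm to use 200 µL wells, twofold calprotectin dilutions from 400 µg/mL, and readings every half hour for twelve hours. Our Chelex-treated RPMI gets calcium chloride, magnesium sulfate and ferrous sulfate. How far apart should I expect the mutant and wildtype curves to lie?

Predicting a wide gap assumes that everything else the cells need remains plentiful, and nobody has established that for so sparse a medium. Good machinery shows no advantage once a different supply gives out. Cultured fly cells can make abundant Hedgehog precursor yet release little mature protein, because the cholesterol needed for processing runs low.

My equivalent of cholesterol is manganese. We don't add any, and calprotectin traps it as well as zinc. So wildtype may grow badly despite its importer, and I should be prepared for a narrow gap or none. The figure would undersell the gene.

To expose the defect, I'll build the main series on 25 µM manganese with no added zinc. The top dose ties up 400/24, or about 17 µM, which leaves a surplus. Since other groups get varying results, I'll pilot both strains with and without manganese, plus zinc-rescue wells. Before making the figure, I want to see that they tolerate the supplement and that it really widens the gap at 10–12 hours.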